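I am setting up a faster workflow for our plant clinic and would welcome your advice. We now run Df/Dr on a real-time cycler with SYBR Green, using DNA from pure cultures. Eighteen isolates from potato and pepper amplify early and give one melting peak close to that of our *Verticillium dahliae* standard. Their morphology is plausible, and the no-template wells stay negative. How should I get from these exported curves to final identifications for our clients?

Use the curves to choose candidates, and base the identifications on sequence. SYBR Green reports whatever the primers copy, and Df/Dr can copy a 490 bp fragment from *Gibellulopsis nigrescens*, *V. isaacii* and *V. longisporum* A1/D1 as well as from the target. The first is a particular concern because it resembles *V. dahliae* and occurs on both your crops. Related products can melt at similar temperatures, so a single peak does not establish the species, and your present controls cannot expose the problem.

First, add authenticated *G. nigrescens* DNA to the plate if you can obtain it. Little is known about how the cross-reaction varies with conditions, so check your own mix. One negative strain would not prove specificity.

Second, and most importantly, amplify ITS from all eighteen with ITS1/ITS4 and have it sequenced. Early amplification earns no exemption. Repeat unreadable traces, and purify mixed cultures again before resubmitting them.

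Third, align the sequences with trusted references covering the ten *Verticillium* species plus *G. nigrescens*. Trim everything to the same span, build a bootstrapped tree and root it on *Gibellulopsis*. A database search alone can mislead, since the leading match for true *V. dahliae* often bears the name *V. longisporum*.

Fourth, run a conventional A1f/A1r PCR. *V. longisporum* yields 310 bp and *V. dahliae* yields nothing. This catches the A1/D3 lineage, which carries *V. dahliae*-type ITS.

Fifth, inspect the cultures for the microsclerotia of *V. dahliae*. *G. nigrescens* has only chlamydospores, but a lack of structures is uninformative. Resolve unclear placements by sequencing elongation factor 1-alpha or actin.

Issue a final *V. dahliae* report when the sequence falls among its references, allowing minor variation, and A1 is negative with a successful positive control. A clean sequence outranks any curve. Clients who need an earlier answer should receive "presumptive *V. dahliae*; *G. nigrescens* not excluded".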